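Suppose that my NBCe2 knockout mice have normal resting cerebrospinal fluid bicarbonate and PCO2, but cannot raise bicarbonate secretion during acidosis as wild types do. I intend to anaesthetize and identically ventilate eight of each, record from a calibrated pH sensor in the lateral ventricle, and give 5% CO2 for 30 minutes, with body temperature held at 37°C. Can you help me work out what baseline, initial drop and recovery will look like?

The straightforward prediction is that the traces start together, fall together and then separate. Equal bicarbonate and PCO2 give equal baseline pH, roughly 7.3. CO2 enters cerebrospinal fluid much faster than secretion can respond, so both groups should drop by a similar amount, roughly 0.15 to 0.25 units, within the first several minutes. Wild types then add bicarbonate and regain some pH while still breathing CO2. With ventilation fixed, neither group can compensate by breathing harder.

Could the sensor itself distort this? Insertion can cause a little bleeding or local injury, and a tip against the ventricular wall can read with an offset. To create or hide your effect, though, placement would have to alter the trace during the CO2 exposure, and do so differently by genotype. Both groups undergo the same insertion, its disturbance is greatest at the start, and a steady offset cancels when you measure each mouse's change. Once the baseline has settled and the probe is left in place, this should add only some scatter among your eight animals per group.

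The prediction therefore holds. Expect matching baselines and similar initial drops, followed by gradual, partial recovery in wild types, perhaps several hundredths to a tenth of a unit. Knockouts should recover much less or stay near their minimum, ending the 30 minutes more acidic.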